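Read a brain protein blot hastily and you may overestimate how much amyloid precursor protein has been secreted. An antibody against one of its domains sees both the released protein and its membrane-bound parent, which migrate almost together. Whenever neither the detector nor the separation distinguishes two things, one is credited with both.

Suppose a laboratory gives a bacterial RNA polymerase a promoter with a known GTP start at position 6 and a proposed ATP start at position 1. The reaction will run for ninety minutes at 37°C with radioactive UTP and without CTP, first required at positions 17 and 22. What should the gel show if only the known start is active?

The tempting answer is one band, 11 nucleotides long. But a label spread along the RNA is as undiscriminating as that antibody, and here too there are potential twins. Trace contamination or a wrongly inserted nucleotide can carry a polymerase past its first stop. Running from 6 to the stop at 22 gives 16 nucleotides, exactly the length predicted for the proposed start. Two crisp bands could therefore appear, and a silent site be declared active. Whether this enzyme leaks appreciably needs testing.

Until its 5′ end is identified, the longer band only sets a ceiling on upstream initiation. Repeat the reaction with γ-32P GTP as the sole label, since only RNA beginning with GTP retains it. Avoid phosphatase, and run inactive enzyme to check for stray labeling. Polymerase-dependent signal at 16 nucleotides would show that the band contains downstream RNA.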